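To find worms with faulty transmitter release, you can drive their motor neurons with light and watch calcium rise in the muscles. But severe mutants can peak as high as healthy animals, probably because their muscles compensate. You have to keep stimulating and see who tires first.

Now take a biochemist testing how firmly a protein associates with lipid rafts. In cold detergent, even weakly associated protein stays undissolved, so a defective strain looks fine. An intermediate temperature, perhaps 20°C, separates them. The mechanisms differ, but each usual test gives the same reading over a wide range of damage.

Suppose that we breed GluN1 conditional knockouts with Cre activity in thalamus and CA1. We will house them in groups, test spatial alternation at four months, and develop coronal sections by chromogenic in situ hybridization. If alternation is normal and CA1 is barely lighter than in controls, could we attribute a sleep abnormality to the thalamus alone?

Again we would be clearing a suspect on readings that can stay flat as function falls. The dark band is our calcium peak, probably sustained by expressing neurons among blank ones. Alternation is our cold detergent, a test that a depleted population may pass. So we would underestimate hippocampal loss and might blame the wrong region.

You cannot make that attribution. Such mice can lack NMDA currents in roughly half their CA1 neurons, though the evidence is small and your line may differ. And adjusting the test won't give you the fraction, because this loss is mosaic. Record single neurons from several knockouts and floxed controls, in magnesium-free solution with glycine and GABA blockers. Add 20 µM NBQX, look for slow events, and confirm them with 50 µM D-AP5. Then report what proportion had only fast events.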